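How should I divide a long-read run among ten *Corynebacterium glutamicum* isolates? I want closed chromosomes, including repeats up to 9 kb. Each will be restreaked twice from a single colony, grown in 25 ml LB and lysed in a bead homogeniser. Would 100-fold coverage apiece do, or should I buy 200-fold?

Best answer: Mixed cultures are a common worry in assembly, but your restreaking deals with that.

Look instead at the forceful step upstream of a measurement that needs continuity. Once processing has separated two parts of a molecule, sampling more pieces cannot show that they were joined. Homogenising can give 2–8 kb fragments here, none of which would bridge a 9 kb repeat. You could pay double and still have gaps.

Change the extraction before buying depth. Detergent-only lysis fails, whereas detergents with Zymolyase can yield about 20 kb. Don't dismiss it because your cells lack yeast glucan: it also carries protease, the plausible though unproven explanation.

Suspend each pellet in 2 ml of 250 mM NaCl, 2 mM EDTA, 5 mM DTT, 1 mg/ml RNase A and 2% each of SDS, Triton X-100 and Tween-80. Include 30 units of Zymolyase 100T, and incubate for 30 minutes at 50°C, then 3 hours at 37°C. Purify gently, sequence one isolate first, and allocate the run by how many reads actually cross the repeats.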